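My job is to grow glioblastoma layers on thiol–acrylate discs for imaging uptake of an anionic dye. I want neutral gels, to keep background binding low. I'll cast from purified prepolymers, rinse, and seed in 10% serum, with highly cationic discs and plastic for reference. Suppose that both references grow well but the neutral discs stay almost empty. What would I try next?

I wouldn't blame the cell stock, given good growth on plastic. What stands out is that nothing gets thoroughly cleaned after crosslinking. A product can retain inhibitory leftovers from its last processing step, and a variant that overcomes them makes a cleaning problem look like a design problem.

The cationic discs would tempt me in just that way. I'd add charge, get my cells, and sacrifice the low dye background, perhaps for nothing.

Rinsed gels of this chemistry can hold back colonization, probably by releasing unbound polymer or solvent, and high charge covers it up. Neutral ones can recover to about the cationic level. So before reformulating, I'll dialyze cured discs of both types for several days, with fresh water daily, then give them an hour in 70% ethanol, three sterile PBS washes and an hour in warm medium. I'll seed rinsed and ethanol-only discs alongside. If neutral counts rise, I'll extend dialysis until they plateau and keep the neutral recipe.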